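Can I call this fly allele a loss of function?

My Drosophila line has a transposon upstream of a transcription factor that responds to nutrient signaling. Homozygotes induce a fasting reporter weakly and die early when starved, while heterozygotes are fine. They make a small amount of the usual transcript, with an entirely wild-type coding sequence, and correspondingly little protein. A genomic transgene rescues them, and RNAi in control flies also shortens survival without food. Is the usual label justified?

Yes. Recessiveness, rescue and a matching RNAi survival defect can mislead when a mutation changes the protein of a signal-controlled factor. A substitution might leave it permanently repressing, and you would then knock it down in the mutant to see whether expression recovered. Your flies make the normal protein in reduced amounts, so there is no altered product to suspect. Reduced expression plus rescue supports the straightforward interpretation.

Describe it as a reduced-expression, loss-of-function allele. Show the transcript and protein measurements, then present reporter induction and starvation survival for controls, homozygotes and rescued flies. Match them for age, sex and genetic background, all of which affect starvation resistance, and use independent vials as replicates. Include the RNAi result as supporting evidence.

Since some protein remains, avoid calling it a null. If you want to grade its strength, make the standard cross to a deficiency, where a more severe phenotype would indicate residual function. You can already say that normal levels of the factor are needed for full induction of your reporter.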